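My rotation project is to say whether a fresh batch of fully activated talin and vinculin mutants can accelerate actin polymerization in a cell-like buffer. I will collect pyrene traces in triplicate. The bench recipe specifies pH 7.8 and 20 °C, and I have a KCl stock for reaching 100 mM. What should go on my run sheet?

Adding that stock alone would give me a misleading negative. Under the bench recipe this pair stops nucleating by 75 mM KCl, although it strongly accelerates assembly at 100 mM when held at 37 °C and pH 7.0. I need all three settings together, with the pH adjusted warm. I also need 25 mM KCl at 20 °C and pH 7.8 to show that the batch works. Both conditions go on the sheet, and within each I will compare maximum rates for actin alone, with either protein and with the pair.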